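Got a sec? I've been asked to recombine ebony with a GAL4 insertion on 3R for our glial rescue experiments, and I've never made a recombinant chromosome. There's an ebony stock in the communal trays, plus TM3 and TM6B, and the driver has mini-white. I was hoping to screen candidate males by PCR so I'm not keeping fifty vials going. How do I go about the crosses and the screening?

You can screen by eye, because TM3 and TM6B normally carry ebony, so an ebony recombinant over either is dark. First check that your ebony stock gives dark progeny with the balancer, and that the driver chromosome doesn't already.

Cross white-eyed-background driver virgins to ebony males. Collect virgin GAL4/e daughters without balancers, since recombination happens only in females, and mate about 15 to w; TM3/TM6B males, or males carrying either balancer. Pick balanced sons with dark bodies and the driver's mini-white eye colour. If the ebony stock has red eyes, half the sons will inherit its w+ X, which masks mini-white, so discard those.

Ebony is at 93C, so look up the driver's position. At 10 cM apart, about 5% of scorable sons will be what you want, and at 1 cM only 0.5%. Score a few hundred, and consider another insertion if they are very close.

Cross five candidates singly to w; TM3/TM6B virgins, then intercross their TM6B progeny carrying mini-white. If eye colour is ambiguous, PCR each father for GAL4 once his vial has larvae. Ebony PCR is unhelpful without knowing the lesion. The roughly 500 bp deletion in e[11] is scorable, but e[1] can look wild type across its annotated insertion. Stocks may vary, so try any assay on your dark homozygotes first.

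Keep two or three independent lines, and confirm glial expression with UAS-GFP. Remember that your rescue flies also need a mutant ebony allele on their other third chromosome.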